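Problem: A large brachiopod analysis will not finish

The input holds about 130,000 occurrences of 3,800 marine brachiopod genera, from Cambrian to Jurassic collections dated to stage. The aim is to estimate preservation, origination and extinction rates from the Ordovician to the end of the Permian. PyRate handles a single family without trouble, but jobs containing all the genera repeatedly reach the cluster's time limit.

The usual fix is to switch to Gibbs sampling while keeping every other setting, including -mG for Gamma preservation heterogeneity. Its flaw is that this pairing can give false convergence. A chain may stay flat for a long time and then jump, or several flat chains may disagree badly about preservation. The likely cause is poor mixing, and waiting it out may take prohibitively long. This is known from some large marine genus datasets, though how often it happens is unclear.

Remedy: Delete -mG when changing samplers. Gibbs estimates should then be practically the same as Metropolis-Hastings estimates of that model.

1. Leave the Cambrian and Mesozoic occurrences in as buffers against edge effects. Prepare ten replicates, each assigning one random age to each collection.
2. Run -PPmodeltest. If preservation varies through time, set shifts at stage boundaries, or at series boundaries for a very long record. Use -pP 1.5 0 so that the data inform the prior's rate. This does not turn -mG back on.
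3. Sample for 10 million iterations, remove the first tenth, and extend while any effective sample size is 200 or less.
4. Superimpose the replicates' preservation rates and inspect every bin. Good diagnostics within a run cover only the region it explored. Do not pool widely separated replicates. First rerun independent chains with the ages held identical, to distinguish sampling failure from dating effects.
5. Fit a tractable subset with each sampler, and check for one-to-one agreement in rates and times.
6. Because Gibbs coarsens diversification rates, pass each replicate's mean origination and extinction times to LiteRate using -ginput. Start at 200 million iterations and combine converged runs after burn-in.

Limits: Disclose that preservation differences among lineages are unmodelled, since step 5 verifies only the computation. If they bear on your question, fit -mG to subsets under Metropolis-Hastings. Retain it under Gibbs only when long independent runs agree.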